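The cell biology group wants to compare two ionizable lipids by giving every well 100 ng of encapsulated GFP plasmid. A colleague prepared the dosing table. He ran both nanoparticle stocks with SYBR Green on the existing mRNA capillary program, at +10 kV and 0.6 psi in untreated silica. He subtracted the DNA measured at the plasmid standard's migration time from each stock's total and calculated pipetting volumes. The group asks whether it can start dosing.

Subtracting the peak at the standard's position is the usual approach, but with plasmid that peak also contains stained particles. Free DNA is overstated, encapsulated DNA is understated, and the volumes come out too large. The error can differ between formulations, so a dosing difference could pass for a better lipid.

Dosing should wait for new measurements in a neutrally coated capillary, with electroosmotic flow suppressed, at −10 kV and 0.6 psi forward pressure. Free plasmid then emerges well before the particles. Measure that early peak in each intact stock and in an aliquot fully disrupted with propanol, using matrix-matched plasmid standards and correcting for dilution. Do not substitute shares of total area, since shielding of packaged DNA varies with formulation.

With concentrations in ng/µL, the volume per well in µL is 100 / (total − free).

This assay is not fully validated, so check spike recovery and linearity with both lipids before rebuilding the table. Bear in mind that the early peak may also include DNA–lipid complexes outside the particles.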